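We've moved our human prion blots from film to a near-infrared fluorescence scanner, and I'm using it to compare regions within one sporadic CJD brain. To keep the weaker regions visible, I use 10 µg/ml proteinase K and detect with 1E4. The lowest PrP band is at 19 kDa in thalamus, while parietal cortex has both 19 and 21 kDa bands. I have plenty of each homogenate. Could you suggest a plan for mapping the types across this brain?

Most people would begin by quantifying the two bands and labeling them type 1 and type 2. At your enzyme dose, that could map a type the brain does not contain. With 1E4 at 5–10 µg/ml proteinase K, type 1 can appear at 19 kDa, with its usual 21 kDa band dominating only above 25 µg/ml. Largely protease-sensitive abnormal PrP can also appear at 19 kDa. The problem arises from digestion and antibody detection, so changing the imager does not remove it.

1. Mark every region as undetermined, recording its band sizes, antibody and digestion conditions.
2. Split each homogenate into equal aliquots and digest with 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C. This series matters most.
3. Treat known type 1, known type 2 and non-CJD brain identically. Probe duplicate membranes with 1E4 and 3F4.
4. Locate the doses at which those controls give 21 kDa, 19 kDa and no signal, respectively. Build the map only from those doses, usually 50 µg/ml and up.
5. Track each region through the series. If the thalamic 19 kDa band survives and 3F4 also detects it, that supports type 2. If it yields to 21 kDa, that supports type 1. Suspect a mixture in parietal cortex only if both bands survive.
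6. Leave a region untyped if its signal fades near 25 µg/ml and 3F4 detects nothing. Investigate protease-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without digestion, or thermolysin histoblotting, alongside non-CJD tissue. A five-step 1E4 ladder would instead suggest variably protease-sensitive prionopathy.

The downward shift has little evidence behind it, and its frequency is unknown. Enzyme activity, buffer and tissue load may move the thresholds, so trust your control lanes over my numbers.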